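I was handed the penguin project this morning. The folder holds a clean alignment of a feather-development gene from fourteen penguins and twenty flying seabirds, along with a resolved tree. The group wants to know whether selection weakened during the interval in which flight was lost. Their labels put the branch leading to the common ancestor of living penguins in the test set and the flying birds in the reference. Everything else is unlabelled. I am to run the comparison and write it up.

Do I need to split anything first? That matters when several lineages share one K in RELAX, because one subclade can drive apparent intensification while another is relaxed. Here, although I have fourteen penguins, the test set is one ancestral branch. No lineages are being pooled in it, so the labels can stay.

I will run RELAX once with the stated reference. A significant K below 1 will mean relaxation on that branch, a significant K above 1 will mean intensification, and I will report anything else as inconclusive.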